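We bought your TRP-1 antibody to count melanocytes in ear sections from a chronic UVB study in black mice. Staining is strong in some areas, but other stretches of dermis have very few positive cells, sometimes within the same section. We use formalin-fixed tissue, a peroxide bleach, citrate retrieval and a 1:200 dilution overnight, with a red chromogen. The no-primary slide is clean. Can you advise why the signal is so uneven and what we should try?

The likeliest explanation is real variation in melanocyte density. Dermal melanocytes in mouse ears are patchy, and strong staining nearby shows that the antibody is working. Check whether the sparse stretches lie on the side away from the lamp. Repeated UVB can lower dermal pigment there while raising it on the exposed side, though TRP-1 counts may not follow pigment. Compare an adjacent unbleached section: if the weak stretches also lack pigmented dendritic cells, the pattern is probably biological. If they contain coarse, round pigmented cells, those may be melanophages, which F4/80 should identify.

The next possibility is uneven bleaching or retrieval, since peroxide can damage epitopes and lift tissue from the cartilage. Stain serial sections with and without bleach, as red chromogen is often readable against melanin. If bleaching loses cells, shorten it or omit it. If both are weak, compare citrate with Tris-EDTA at pH 9 for 20 minutes at about 95°C, and try 1:100.

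Gaps that move between serial sections suggest drying, bubbles or incomplete dewaxing, so use fresh xylene, ample antibody and a level humid chamber. Gaps that stay put could also reflect uneven fixation, which about 24 hours in formalin with the ear held flat should prevent.

SOX10 is a useful cross-check and its nuclear signal is easier to count, provided you exclude Schwann cells along nerves. If it confirms the patchiness, keep your protocol and count blind along the whole section at several matched levels, reporting cells per millimeter for each side of the cartilage. Compare each side and their sum with sham-irradiated ears stained alongside, since using the shaded side as your control could exaggerate the increase.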